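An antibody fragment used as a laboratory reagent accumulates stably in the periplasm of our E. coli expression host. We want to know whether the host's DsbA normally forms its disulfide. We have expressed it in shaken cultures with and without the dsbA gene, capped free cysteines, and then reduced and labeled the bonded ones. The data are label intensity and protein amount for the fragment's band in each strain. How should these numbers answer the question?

Start with how reduced molecules appear and disappear. Let P be the total amount of fragment and R the reduced amount. During balanced growth at rate μ, new reduced fragment appears at rate μP. If it oxidizes with first-order rate constant k, then:

dR/dt = μP − kR

The reduced fraction, f = R/P, therefore follows df/dt = μ − (μ + k)f and settles at μ/(μ + k). Writing h for the oxidation half-time and T for the doubling time gives:

f = h/(h + T)

Any route much faster than growth thus leaves little reduced protein. In air, some proteins have such a route without DsbA, probably direct oxidation. If h in the mutant were a tenth of T, about nine tenths of the fragment would still be oxidized. A true substrate would look almost unaffected, even with equal aeration. To expose it, lengthen h relative to T by restricting oxygen.

1. Grow both strains in completely filled, sealed 15 mL screw-cap tubes of MOPS-glucose at 37 °C, beside an aerated pair.
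2. Start with few cells, so that most fragment is made once oxygen is depleted. Track density in spare tubes.
3. At OD600 0.4, or before growth stalls, open and immediately pipette 1.8 mL into 200 µL of ice-cold 100% (w/v) trichloroacetic acid. Leave on ice for at least 20 minutes.
4. Cap, reduce, label and separate as before. Scale label and stain to several abundant cytoplasmic proteins unaffected by DsbA.
5. Compute the fragment's label per protein, then its wild-type-to-mutant ratio in each condition. A repeatable ratio of 1.5 or above makes it a candidate substrate.

The oxygen effect rests on few proteins in one strain background, so test your setup with OmpA, which should lose the most label in the sealed mutant. Sealing also changes metabolism, and dependence there does not establish a requirement in air. A pulse-chase can test whether DsbA speeds oxidation aerobically.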